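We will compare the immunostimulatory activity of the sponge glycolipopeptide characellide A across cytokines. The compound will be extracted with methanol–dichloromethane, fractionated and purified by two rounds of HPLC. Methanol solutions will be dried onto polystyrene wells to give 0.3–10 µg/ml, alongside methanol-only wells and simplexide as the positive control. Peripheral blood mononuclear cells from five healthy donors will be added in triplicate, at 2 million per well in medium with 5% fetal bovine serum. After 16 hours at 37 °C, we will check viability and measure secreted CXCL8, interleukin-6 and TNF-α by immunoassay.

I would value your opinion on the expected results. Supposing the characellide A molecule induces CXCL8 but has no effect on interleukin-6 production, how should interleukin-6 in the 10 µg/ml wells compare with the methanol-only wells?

Your methanol-only wells match the solvent, plastic, serum and donor cells, so those backgrounds should cancel. What they cannot match is anything that travels with the purified compound, and the obvious candidate from a bacteria-rich sponge is endotoxin. Monocytes in serum can release interleukin-6 in response to roughly 10–100 pg/ml of potent lipopolysaccharide, which is only 1–10 parts per million of your top dose. A clean chromatogram would not exclude that.

The preparation, however, works strongly against it. Intact lipopolysaccharide extracts poorly into methanol–dichloromethane, and as a large, aggregating, multiply acylated molecule it is unlikely to follow a much smaller glycolipopeptide through fractionation and two HPLC separations. Lipopolysaccharides from marine bacteria are also often weaker stimulants than the E. coli standard. Reintroduction from water or glassware is possible, but nothing you describe points to it, so I would not predict an active level.

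The other unmatched feature is the dried amphiphile itself, which could damage cells at 10 µg/ml and shift interleukin-6 in either direction. A large shift would probably require appreciable injury, which your viability check should reveal. Nor would I expect the induced CXCL8 to produce much interleukin-6 secondarily, as it is mainly a chemoattractant and a poor trigger for that response.

On your supposition, then, interleukin-6 in the 10 µg/ml wells should be about the same as in each donor's methanol-only wells, while CXCL8 rises. That shared baseline need not be zero, since adherence and serum cause some release. An interleukin-6 response to simplexide would confirm that the cells could respond. If interleukin-6 does rise reproducibly with dose, I would first doubt the supposition, and check with a TLR4 antagonist and a spike-controlled endotoxin assay before assigning the activity to characellide A.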